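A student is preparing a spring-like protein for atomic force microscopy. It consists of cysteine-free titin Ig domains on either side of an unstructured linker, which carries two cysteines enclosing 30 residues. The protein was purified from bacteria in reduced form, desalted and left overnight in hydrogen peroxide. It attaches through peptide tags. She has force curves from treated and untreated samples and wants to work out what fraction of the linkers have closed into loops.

Force bypasses the residues enclosed by a disulfide. Each contributes about 0.4 nm, so closing this loop removes 30 × 0.4 = 12 nm of contour length.

Closure requires oxidant to reach the thiols. Pairs buried within an Ig fold can stay mostly reduced for days in peroxide and call for 1 mM CuCl₂ as a catalyst. These cysteines lie in an unstructured linker, so peroxide alone is appropriate.

She should fit contour lengths, using untreated molecules as the reference, and calculate the looped fraction as shortened molecules divided by all molecules scored.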